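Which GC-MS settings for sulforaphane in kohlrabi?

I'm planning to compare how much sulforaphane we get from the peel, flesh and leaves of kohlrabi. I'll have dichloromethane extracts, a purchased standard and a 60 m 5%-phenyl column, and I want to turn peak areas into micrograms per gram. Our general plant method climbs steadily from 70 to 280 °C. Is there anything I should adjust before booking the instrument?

Best answer: Change the oven program. Go from 70 °C at 10 °C/min to 150 °C and stay there for 60 minutes, or longer if sulforaphane hasn't fully eluted. Oven heat converts it to 3-butenyl isothiocyanate inside the column, so a steady climb costs signal and leaves a broad hump before the peak, even with a cool inlet and transfer line. This is known from standards on one instrument. Losses in kohlrabi extracts on your column are uncertain, and column condition might matter. Quantify with the hold, a 225 °C inlet and a 20:1 split.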